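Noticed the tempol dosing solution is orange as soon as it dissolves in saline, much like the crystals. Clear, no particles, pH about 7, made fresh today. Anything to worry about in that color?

No, that color is normal. Tempol is a stable nitroxide radical, and the same group that gives it its activity absorbs blue light, so the crystals are orange and solutions range from pale yellow to orange as concentration rises. A fresh, clear solution at about pH 7 is just what you want, so go ahead and dose.

The change to watch for is fading at the same concentration. Reducing agents such as ascorbate convert tempol to its colorless hydroxylamine, so keep them out of the vehicle. For injections, pass the solution through a 0.22 micron filter into a sterile vial, keep it capped and away from strong light, and give it at room temperature. Making it fresh each day, as you did, is a good routine.

If the study is blinded, the color will give away which syringes hold tempol, so have a colleague code and wrap them, or have someone other than the person dosing score the animals.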